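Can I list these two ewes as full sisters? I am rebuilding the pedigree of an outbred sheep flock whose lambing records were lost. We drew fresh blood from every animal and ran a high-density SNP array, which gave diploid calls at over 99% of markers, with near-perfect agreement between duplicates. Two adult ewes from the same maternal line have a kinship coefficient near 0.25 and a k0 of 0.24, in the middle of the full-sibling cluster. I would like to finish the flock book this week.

A hasty sibling call can put a mother and daughter in one generation if k0, the fraction of the genome sharing no allele by descent, is overestimated. That is a risk with uncertain ancient DNA genotypes, even above 500,000 SNPs, and such data need their sharing checked along the chromosomes. You, however, have accurate diploid calls from fresh blood. A ewe and her lamb would almost never be opposite homozygotes, and rare array errors could not lift their k0 from zero to 0.24. Go ahead and list them as full sisters.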